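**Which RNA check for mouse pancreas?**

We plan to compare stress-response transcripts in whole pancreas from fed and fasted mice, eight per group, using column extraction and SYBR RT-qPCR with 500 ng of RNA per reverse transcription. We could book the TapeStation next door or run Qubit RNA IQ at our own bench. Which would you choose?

**Best answer**

One of these separates molecules by length, while the other infers their condition from dye binding. An indirect test can pass ruined material whenever the property it senses outlasts the damage.

Your PCR needs unbroken template, and pancreas is full of RNase. Ribosomal fragments may stay folded enough to bind the dye meant for intact RNA, although that explanation is untested. If one group suffered more breakage unnoticed, its later Cts could pass for lower expression.

In neonatal pig islets, where RNA from culture days 0 and 1 should be presumed degraded, IQ can look acceptable despite a low RNA integrity number (RIN) and poor amplification. The evidence is thin, and for mouse pancreas it is only a suspicion, but IQ shouldn't clear such tissue without validation.

Book the TapeStation and run every sample before reverse transcription. Aim for RIN of 7 or more, similar in both groups. Treat 5 to 7 cautiously, and replace anything below 5. If you want to switch to IQ later, first measure IQ, RIN and reference-gene Ct on the same pancreas extracts, including badly degraded ones, to see whether it catches the failures.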